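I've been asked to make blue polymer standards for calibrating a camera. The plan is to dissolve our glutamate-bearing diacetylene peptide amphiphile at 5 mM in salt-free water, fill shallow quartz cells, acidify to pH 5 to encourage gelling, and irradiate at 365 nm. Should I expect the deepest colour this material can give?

One preparatory step is being pushed hard, with nothing milder beside it. Such steps often have a best setting, past which extra force yields less. Lysine hydrochloride, used to stop glutaraldehyde cross-linking, forms its coloured product more slowly in large excess than at a middling dose, probably because of the salt it brings.

My excess would be acid, which removes charge and drives the peptides together. But colour comes from polymerization, which apparently needs a particular packing that stronger assembly doesn't guarantee. I should expect paler standards than necessary, and could mistake them for the material's limit.

This amphiphile polymerizes substantially better as a free-flowing liquid at pH 7 than at pH 5. The liquid can already contain long fibres, so I'll start there without a gelling step. I'll run pH 5 and 9 alongside, take spectra from 30 seconds to an hour of irradiation, and choose by absorbance integrated from 400 to 700 nm, using a high 640/530 nm ratio to confirm ordered, blue polymer.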